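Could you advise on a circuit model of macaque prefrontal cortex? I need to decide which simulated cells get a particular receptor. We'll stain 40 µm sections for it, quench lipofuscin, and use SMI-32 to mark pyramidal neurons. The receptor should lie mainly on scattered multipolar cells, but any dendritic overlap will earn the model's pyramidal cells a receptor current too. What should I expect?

Autofluorescence is the usual fear in monkey tissue, but your quenching addresses that. My concern is that one label decides what a cell is.

A label known for marking one population often reaches others that nobody examined, and their properties get credited to the familiar one. A mouse line used to delete genes in the kidney, for example, can also delete them in the spine, possibly causing deformities that are then blamed on the kidney.

SMI-32 happens to label the dendrites of some large multipolar neurons, probably interneurons. Their frequency is unknown, but you may well see a few large double-labeled cells even if no pyramidal neuron has the receptor. Your model would then put a current in the wrong cell class.

Don't enter those cells as even putatively pyramidal yet. Trace their dendrites to the soma in confocal stacks, requiring a pyramidal body and a dominant apical dendrite aimed at the pia. Then stain the same area for the receptor and neurogranin, keeping the receptor protocol unchanged. Add the pyramidal current only if the shape fits and the overlap reappears.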